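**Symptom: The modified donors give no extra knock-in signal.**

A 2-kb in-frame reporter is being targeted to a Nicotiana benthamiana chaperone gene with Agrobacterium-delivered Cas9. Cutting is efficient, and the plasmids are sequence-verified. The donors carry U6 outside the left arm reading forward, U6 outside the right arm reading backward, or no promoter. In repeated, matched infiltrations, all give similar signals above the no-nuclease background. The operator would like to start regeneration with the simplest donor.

**Diagnosis:** The right-end, backward-reading donor is already in the set. A lack of gain can mislead when U6 has been tried at only one end, because the other end may still help severalfold. Here both placements have been compared with a matched baseline, so the ordinary reading stands. Neither design offers a detectable benefit at this locus.

**Action:** Proceed with the promoterless donor, and record the result for these two configurations at this target.

Plan for rare events, since leaf signal does not give a stable knock-in frequency. Choose a cautious frequency p and regenerate ln(0.05)/ln(1−p) plants for a 95% chance of at least one event. Assuming 1% means about 300 plants, and a small batch could easily contain none. If that exceeds your capacity, consider the staggered-cutting variant vCas9 or donor tethering, and check the benefit in leaves first.

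**Confirmation:** Sequence both junctions of each candidate using primers outside the homology arms. Then verify that the insertion is complete and segregates in the progeny.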